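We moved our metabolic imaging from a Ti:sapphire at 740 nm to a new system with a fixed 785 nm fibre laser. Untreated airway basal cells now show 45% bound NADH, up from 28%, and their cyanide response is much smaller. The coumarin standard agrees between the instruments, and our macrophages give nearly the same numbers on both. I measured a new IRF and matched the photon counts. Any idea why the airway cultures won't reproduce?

The likeliest cause is keratin fluorescence. NADH is excited much less efficiently at 785 nm than at 740, so the abundant keratin in basal cells contributes more of the signal. Its long lifetime gets fitted as bound NADH and doesn't respond to cyanide. Macrophages and coumarin lack keratin, so they still agree.

To check, image one culture at both wavelengths on the Ti:sapphire, before and after cyanide. Also compare emission filters, since a band extending beyond about 490 nm admits flavins.

On the new system, try a 440/40 filter and analyse only mitochondrial pixels, although neither removes keratin completely. If the cyanide response stays small, keep the airway work at 740 nm. Either way, don't pool bound fractions across the two systems.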